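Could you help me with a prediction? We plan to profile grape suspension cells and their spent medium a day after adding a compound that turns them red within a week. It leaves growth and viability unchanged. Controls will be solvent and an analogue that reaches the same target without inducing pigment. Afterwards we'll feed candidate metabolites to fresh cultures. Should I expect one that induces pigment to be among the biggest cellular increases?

Most people would worry about dying cells distorting the profile, but your compound leaves growth and viability alone. My concern is that you are judging activity by how much is present in one place. Anything that leaves quickly looks scarce, however much passes through.

Microscopists meet this with an internalised receptor, IL-10RB, which is seldom seen in compartments carrying the autophagy marker LC3, probably because its visits are brief. Slow the traffic with a drug, and substantial overlap appears.

Your cells could likewise be a brief stop for a signal bound for the medium. It might decline inside while becoming too dilute outside for the software to list, and you would never test it.

So don't count on an increase. In fat cells, a metabolite that falls under a drug can reproduce its effect when added, possibly because it is exported. For grape cells that is only a suspicion, and here is how to check. Keep significant changes in both directions. Put first those where your compound differs from both controls while the analogue resembles solvent, since shared responses are less likely to explain pigment. Integrate each candidate in the raw medium files by mass and retention time, with no intensity threshold, and promote any that rise there. Then feed the exact molecules across doses, scoring colour and viability.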